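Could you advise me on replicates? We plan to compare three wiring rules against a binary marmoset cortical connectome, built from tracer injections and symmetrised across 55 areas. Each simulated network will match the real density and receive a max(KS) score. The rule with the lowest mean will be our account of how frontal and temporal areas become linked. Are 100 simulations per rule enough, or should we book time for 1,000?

Before choosing a number, notice that your claim concerns one subset of connections, while your measurement summarises the whole network. Such summaries can be far more sensitive to some components than to others. Replication shrinks their random error but leaves that imbalance intact.

Your frontotemporal links are mostly long. If the score chiefly rewards neighbourhood structure, a thousand simulations could give you a very confident winner that recovers hardly any of them.

There is reason to suspect this. In human cortical tractography networks, max(KS) punishes length-matched rewiring of short edges more than that of long edges, although the latter does more to change which nodes are hubs. The penalty comes through clustering, probably from broken triangles. A good score there mainly certifies short-range structure.

To find out whether your tracer network behaves likewise, move edges, each at most once, to empty positions of similar length for as long as such positions remain, working from shortest to longest, then in reverse, then at random. Average about 30 runs of each, following the four KS components and the degree correlation.

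Next, pilot your 100 simulations. For each, report degree rank correlation and, by length band, the fractions of real edges recovered and generated edges that are false. Set the bands from marmoset lengths, since the human cutoffs of 30 and 90 mm won't transfer. Choose your final replicate count from the variability of long-edge recovery.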